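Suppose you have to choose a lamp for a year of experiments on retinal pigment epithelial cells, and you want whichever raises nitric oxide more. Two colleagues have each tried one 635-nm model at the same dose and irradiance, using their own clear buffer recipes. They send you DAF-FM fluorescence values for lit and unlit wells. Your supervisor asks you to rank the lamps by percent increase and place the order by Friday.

First, get both lamps tested in the same buffer, containing 8 mM sodium pyruvate. Until you do, you may be ranking your colleagues' recipes.

Why? The fuel available during exposure can settle whether a response appears and which way it goes. Give these cells pyruvate, and you can expect red light to add around 15% to the signal. Give them nothing, and it may add nothing. Give them succinate, and it can take away around 20%. One lamp could look effective, useless or inhibitory.

So put foil-covered shams on every plate, match the reading times, and compute 100 × (exposed − sham)/sham. Look at raw fluorescence as well, because a dim baseline inflates percentages. If next year's work needs another fuel, test it beside pyruvate and a no-substrate condition. Don't assume that even glucose will do the same job.

That check matters because our knowledge covers just one line, one wavelength and one probe, and the mechanism is unsettled. If the lamps perform alike once the buffers match, buy the cheaper one.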